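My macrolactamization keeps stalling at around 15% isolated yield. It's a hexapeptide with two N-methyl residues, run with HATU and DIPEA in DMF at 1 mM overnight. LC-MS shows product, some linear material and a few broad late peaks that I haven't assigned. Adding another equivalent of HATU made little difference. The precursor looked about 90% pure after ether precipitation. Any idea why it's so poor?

Most likely the closure is slow and you're losing material to dimers and oligomers, which would fit the late peaks. Extra HATU won't help that, and can cap the amine.

Assign those peaks first, checking isotope spacing because a doubly charged cyclic dimer mimics your product. Linear mass plus 98 indicates guanidinylation by HATU. Also rerun the LC at 60 °C, since N-methylated rings often give broad conformer peaks. If they merge, you may have been discarding product, whereas a persistent peak of identical mass suggests an epimer.

Next time, purify the precursor and lyophilize it from dilute HCl if it tolerates acid, as residual TFA and scavengers can interfere. Add it by syringe pump over 6 to 8 hours to PyAOP (2 equivalents) and DIPEA (5 equivalents) in DMF, finishing at 0.5 to 1 mM. PyAOP can't guanidinylate the amine. If you see epimer, add HOAt and use collidine as the base. Try 5 mg first and compare crude traces.

If that doesn't help, move the ring junction, and do so straight away if the N-terminal residue is N-methylated. Aim for an unhindered primary amine attacking a C-terminal glycine or proline if available, with the N-methyl residues mid-chain to encourage a turn. Avoid valine or isoleucine at either end.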